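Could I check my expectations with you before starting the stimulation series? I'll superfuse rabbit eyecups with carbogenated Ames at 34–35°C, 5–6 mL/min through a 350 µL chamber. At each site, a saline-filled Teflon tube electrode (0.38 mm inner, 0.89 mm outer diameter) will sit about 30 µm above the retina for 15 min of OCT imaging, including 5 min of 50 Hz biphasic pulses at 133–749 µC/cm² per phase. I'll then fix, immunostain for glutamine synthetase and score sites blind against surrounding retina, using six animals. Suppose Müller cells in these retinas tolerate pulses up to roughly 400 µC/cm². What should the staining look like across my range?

Your stimulated sites differ from the surrounding retina in having a tube over them as well as receiving current, so any effect of the tube will not cancel. The chamber exchanges about every four seconds, but little of that flow will enter a 30 µm gap, and an eyecup depends on the bath for oxygen. Some local hypoxia is therefore plausible. However, the centre is only about 0.45 mm from fresh medium, so oxygen and glucose can diffuse inward over roughly tens of seconds to a minute or two. To mimic your endpoint, the shortage would have to make Müller cells lose an abundant existing protein after only 15 minutes of cover. These cells are strongly glycolytic, store glycogen and are adapted to the largely avascular rabbit retina. Neuronal function might suffer in that time, but loss of glial glutamine synthetase is unlikely.

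The other difference is the chance of mechanical contact, particularly if the retina swells into the gap. Your OCT will show that directly. Swelling during strong stimulation might enlarge an existing lesion, but gives little reason to expect damage at tolerated settings. A site with the tube held for 15 minutes without current would document both points, and I would expect it to stain normally.

On your assumption, sites from 133 up to roughly 400 µC/cm² should look like the surrounding retina, with a continuous pattern of Müller endfeet and processes. Above that, expect localized disruption and reduced staining as damaged cells lose the soluble enzyme, variable near threshold and clearest at 749 µC/cm². The patches should be centred beneath the lumen and be of roughly its diameter, possibly accentuated at the rim and spreading under the wall at the highest settings.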